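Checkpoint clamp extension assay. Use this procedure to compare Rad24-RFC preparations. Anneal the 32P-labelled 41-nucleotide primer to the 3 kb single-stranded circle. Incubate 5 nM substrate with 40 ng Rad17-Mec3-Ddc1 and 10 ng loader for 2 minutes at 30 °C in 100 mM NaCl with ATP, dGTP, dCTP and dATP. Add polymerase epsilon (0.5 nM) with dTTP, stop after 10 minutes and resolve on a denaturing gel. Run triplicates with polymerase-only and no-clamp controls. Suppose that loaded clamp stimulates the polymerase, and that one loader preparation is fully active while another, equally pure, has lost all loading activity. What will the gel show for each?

Picture the primed circle during the first two minutes. It meets clamp, loader and ATP, but no polymerase, so the three dNTPs leave its primer unchanged. Active Rad24-RFC opens the ring and closes it around the DNA. With inactive loader, the clamp stays in solution, because a circle has no free end for a closed ring to slip over.

Now we follow the loaded clamp. Our primer creates both a 3′ and a 5′ junction, and Rad24-RFC can load at the 5′ one, after which the clamp can slide along the short duplex to meet the polymerase. That would matter if we were claiming to identify the loading site. For comparing preparations it makes no difference, since either route requires an active loader.

Is the clamp still there when we need it? We have no wash or transfer, and loader and ATP remain in the tube, so a clamp that leaves can be replaced. Twelve minutes in total at 30 °C is mild treatment for these yeast proteins. When epsilon arrives with dTTP, it has all four nucleotides and can extend around the circle. With only one polymerase per ten templates, we have room to see stimulation. Because the label is on the primer, intensity counts molecules and position reports their length.

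The active preparation should therefore give more extension than the controls, seen as a stronger ladder or smear above the 41-nucleotide primer, with longer products to the extent that the clamp improves processivity. We needn't expect a single 3 kb band, since epsilon will pause and dissociate along the template. The inactive preparation should give only basal extension, resembling the polymerase-only and no-clamp lanes, with more primer left unextended. The gel should distinguish the two preparations as intended.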